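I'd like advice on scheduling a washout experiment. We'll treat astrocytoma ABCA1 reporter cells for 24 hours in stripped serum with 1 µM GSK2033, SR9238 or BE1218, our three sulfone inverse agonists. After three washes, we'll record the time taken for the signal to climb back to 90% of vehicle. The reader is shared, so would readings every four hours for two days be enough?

Your endpoint presumes that every culture starts below vehicle, and the only grounds given are a common label and chemistry. Those don't fix which way a receptor's target moves. Small changes to a ligand can reverse its effect, probably by altering the proteins that the receptor enlists.

GSK2033 and SR9238 do suppress this reporter, but BE1218 partially activates it. Those wells would already exceed your threshold at washout, so you would record instant recovery and might conclude that BE1218 leaves the receptor fastest. No sampling interval fixes that. The assignment is provisional, as earlier reports disagree.

Measure the starting directions before booking the reader. Run 24-hour curves up to 1 µM in your cells and medium, with vehicle and T0901317, and calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle). SRC1 recruitment to LXRβ can corroborate a positive value. Group the ligands by their sign at 1 µM, then choose intervals from a short washout pilot, following suppressors up towards vehicle and any inducer down towards it.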